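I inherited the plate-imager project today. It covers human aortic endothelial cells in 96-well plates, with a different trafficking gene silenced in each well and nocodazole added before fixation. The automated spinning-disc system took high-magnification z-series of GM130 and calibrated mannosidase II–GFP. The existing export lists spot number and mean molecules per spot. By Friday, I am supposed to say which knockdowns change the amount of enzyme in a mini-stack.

The export has no length column, and that bothers me. After nocodazole, something like half of endothelial Golgi spots may be two stacks stuck together. Those means could run 50% high, and a knockdown that merely separated pairs would seem to remove a third of the enzyme.

So I need stacks in the denominator. I'll resegment deconvolved GM130 images with splitting turned off, since watershed won't reliably separate pairs anyway, and export each long axis L with its background-corrected molecule count. Taking l = 0.6 μm provisionally, I'll score n = max(1, round(L/l)). That switches from one stack to two near 0.9 μm. Each cell's readout becomes Σ molecules / Σ n over matching objects, and each well gets its own dimer fraction.

What could fool me? A knockdown might lengthen single stacks, and frequent scores above two might mean poor dispersal. I'll view those wells, then shift l and the threshold to see whether the hits hold. Labs don't all find the same pairing, so I also want super-resolution images of controls and leading hits.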